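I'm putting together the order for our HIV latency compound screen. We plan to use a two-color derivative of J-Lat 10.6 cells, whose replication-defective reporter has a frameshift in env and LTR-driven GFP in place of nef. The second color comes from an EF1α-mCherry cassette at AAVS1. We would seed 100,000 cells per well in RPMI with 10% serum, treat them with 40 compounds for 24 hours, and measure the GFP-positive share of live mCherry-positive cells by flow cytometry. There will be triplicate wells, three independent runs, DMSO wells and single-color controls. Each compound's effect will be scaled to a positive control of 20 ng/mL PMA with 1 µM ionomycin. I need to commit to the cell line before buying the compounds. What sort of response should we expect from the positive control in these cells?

J-Lat 10.6 is among the most readily reactivated J-Lat clones, and PMA with ionomycin suits its promoter well. PMA activates NF-κB through protein kinase C, ionomycin recruits NFAT, and once Tat appears, positive feedback drives GFP well above background. The env frameshift and the loss of nef leave that loop intact.

Your 20 ng/mL of PMA is about 32 nM, which should be on or near the plateau for this clone. A higher dose is unlikely to recruit many more cells, and extra ionomycin would mainly cost viability. Likewise, 24 hours allows GFP to accumulate and mature, while a second day would add more activation-induced death. You may lose some cells even at 24 hours, but seeding 100,000 should leave plenty in the live gate. A control near its plateau also makes a steady denominator, because small dosing errors barely move it.

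The second color is unlikely to change this. AAVS1 is separate from the proviral integration site, so the EF1α cassette has no obvious way to interfere with the LTR. Stimulation may shift mCherry brightness, but you use it only as a gate, and the protein is stable enough that cells should stay positive. Your single-color controls cover spillover from bright GFP. The main unknown is whether making the derivative selected a subclone with somewhat different inducibility, and your DMSO and positive control wells will show that in the first run.

I would expect roughly 70 to 90 percent of live mCherry-positive cells to turn GFP-positive, against a few percent or less with DMSO. I am confident of a large, clearly separated response, though less sure of the exact percentage in your derivative. That is ample range for ranking 40 compounds, so go ahead with this line and the positive control as planned.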